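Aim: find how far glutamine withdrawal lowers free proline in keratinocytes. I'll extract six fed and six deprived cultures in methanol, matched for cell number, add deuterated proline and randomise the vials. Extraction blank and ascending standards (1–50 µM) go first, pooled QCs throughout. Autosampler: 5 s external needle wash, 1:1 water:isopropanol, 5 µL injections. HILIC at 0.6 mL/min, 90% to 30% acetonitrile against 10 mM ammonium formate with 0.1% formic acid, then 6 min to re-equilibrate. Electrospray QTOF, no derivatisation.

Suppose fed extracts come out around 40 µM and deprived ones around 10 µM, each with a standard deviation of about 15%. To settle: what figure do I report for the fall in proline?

HILIC retains proline in a water-rich layer on the stationary phase and releases it as the acetonitrile falls. Deuterated proline elutes at almost the same time, so the peak area ratio corrects for injection volume and ion suppression. Both group means lie within the 1–50 µM calibration range.

Random order means some deprived extracts will follow fed ones, and any proline carried over would raise them and shrink the apparent fall. How much would that take? The groups differ only fourfold. Even 1% carryover from a 40 µM sample adds just 0.4 µM, moving the fall from 75% to 74% if it hit every deprived vial. Pulling it down to 70% would take about 5%. Proline is small and very soluble, the aqueous needle wash removes it readily, and the gradient to 70% aqueous flushes it from the flow path and column. Carryover should be well below 1%, too little to matter.

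The fall is therefore (40 − 10)/40, or 75%. With a 15% standard deviation and six cultures, each mean has a relative standard error of about 6%. That gives roughly 9% on the ratio of 0.25, or about two percentage points on the fall.

Report that glutamine withdrawal lowered free proline by about 75% (95% confidence interval roughly 70–80%), from 40 ± 6 to 10 ± 1.5 µM in the extracts (mean ± SD, six cultures each).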